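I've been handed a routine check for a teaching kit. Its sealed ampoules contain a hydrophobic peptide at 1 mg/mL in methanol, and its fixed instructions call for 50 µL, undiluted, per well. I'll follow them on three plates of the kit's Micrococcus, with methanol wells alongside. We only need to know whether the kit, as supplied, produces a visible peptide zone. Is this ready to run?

Solvent toxicity could fake a success, but the methanol wells cover that. What catches my eye is the heavy dose of a poorly soluble material, where more can accomplish less. Some drug films release less when loaded more heavily, probably through internal precipitation.

A hydrophobic peptide can also give a broad zone at 5 µg and nothing at 50 µg, for unknown reasons, and these wells get 50 µg. That would mislead me if I took a blank to mean inactivity at other doses. But I'm asked only about this dose. A blank fails the kit however well a dilution might perform, and a zone passes it.

The plan is ready. I'll run the three plates unchanged and report whether the kit works as directed.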